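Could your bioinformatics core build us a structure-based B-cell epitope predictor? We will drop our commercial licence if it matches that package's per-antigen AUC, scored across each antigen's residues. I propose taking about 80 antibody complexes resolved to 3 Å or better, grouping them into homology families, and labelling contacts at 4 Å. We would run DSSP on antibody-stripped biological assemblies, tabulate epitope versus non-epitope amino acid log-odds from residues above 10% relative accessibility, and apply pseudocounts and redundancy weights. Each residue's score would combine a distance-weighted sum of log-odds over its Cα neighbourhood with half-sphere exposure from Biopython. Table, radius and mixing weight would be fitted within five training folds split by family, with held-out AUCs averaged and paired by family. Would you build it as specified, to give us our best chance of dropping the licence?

The licence decision rests on ranking all residues within each antigen, so the design has to be judged against that particular task.

Several familiar risks are already covered. Removing antibodies before calculating exposure prevents the interface from appearing buried, while biological assemblies keep subunit contacts from appearing available. Splitting by family and fitting everything within training folds limits leakage. Eighty complexes should support a twenty-entry table and two further parameters, especially with pseudocounts. Unobserved epitopes will be labelled negative, but that handicaps both predictors.

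The more consequential issue is that the table is learned from exposed residues, whereas the AUC includes buried ones. Buried residues, roughly a third of a typical antigen, are almost all negatives, and ranking them low earns a substantial part of the score. A table learned from all residues penalises amino acids typical of the core, and summing those penalties across a neighbourhood pushes buried regions down. The 10% filter removes much of that signal. It isolates what distinguishes epitopes from other surface, which is a cleaner biological question but a weaker signal for this benchmark. Hydrophobic and aromatic residues may even receive neutral or favourable values, allowing a densely packed core to score well.

Half-sphere exposure will recover some of the loss, and the fitted mixing weight helps. However, it counts neighbouring Cα atoms and only approximates whether a side chain is reachable. No mixing weight can restore composition information that was excluded from the table. Since the commercial package is free to exploit that information, even a modest loss could decide a close comparison.

Build it with one change: tabulate the log-odds from all antigen residues as well, and let validation within the training folds choose between that table and the surface-only version. It is moderately likely that the filter would cost some AUC, although the size of the loss is uncertain. Testing both costs little and reduces the risk of keeping the licence unnecessarily.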